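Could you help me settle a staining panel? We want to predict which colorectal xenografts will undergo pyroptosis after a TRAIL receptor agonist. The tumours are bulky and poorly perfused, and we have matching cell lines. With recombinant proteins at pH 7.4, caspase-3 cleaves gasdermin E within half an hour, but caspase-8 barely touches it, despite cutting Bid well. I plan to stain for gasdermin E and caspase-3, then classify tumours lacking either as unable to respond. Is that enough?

Hold off on excluding the tumours that lack caspase-3. Poorly perfused cells can acidify, and caspase-8 cuts gasdermin E markedly better at pH 6.5 than under your conditions. It uses Asp270, just as caspase-3 does, and appears to bypass caspase-3 in acidified cells. Your Bid control shows that the enzyme is active, but it cannot show that the buffer suits gasdermin E.

1. Start with the pH comparison, which matters most. Make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Set portions to pH 7.4, 7.0 and 6.5 at 37 °C, and recheck after adding the protein storage buffers.
2. Run 2 µM gasdermin E with and without 100 nM caspase-8 in each, taking samples at 0, 30 and 120 minutes.
3. At pH 6.5, add one tube with caspase inhibitor and another using D270A substrate. Neither should yield the fragment. At 7.4 and 6.5, also run caspase-8 on Bid and caspase-3 on gasdermin E.
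4. Compare the cleaved fractions on one gel. Try extra enzyme or dimer-stabilizing salts only if all remain low.
5. Measure intracellular pH in agonist-treated cells under tumour-like conditions, and repeat the assay at that value. Deplete each caspase separately. Your receptor needs caspase-8 upstream anyway, so the telling result is cleavage that survives loss of caspase-3.
6. Give the agonist with about 20 mM lactic acid, using hydrochloric acid as a mimic and sodium lactate as a negative control. Counter acidification with about 5 mM ammonium chloride. Acid may also boost caspase activation, so interpret these alongside the purified reactions.

If cleavage persists without caspase-3 at a realistic pH, add caspase-8 to the panel and drop that exclusion. Evidence for this route is still slim, so validate the panel in treated xenografts. For tumours whose cells stay neutral, caspase-3 remains the sensible marker.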